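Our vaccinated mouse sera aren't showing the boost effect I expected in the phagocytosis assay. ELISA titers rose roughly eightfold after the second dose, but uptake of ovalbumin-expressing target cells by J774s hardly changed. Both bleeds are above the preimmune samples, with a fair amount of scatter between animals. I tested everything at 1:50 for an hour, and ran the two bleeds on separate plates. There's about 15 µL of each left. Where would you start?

I'd start by titrating both bleeds on one plate. At 1:50 both probably saturate uptake, which would hide an eightfold rise in antibody.

To save serum, pool 1 µL per mouse for each bleed and run six fourfold dilutions from 1:50 to 1:51,200, with a preimmune pool and ovalbumin-negative targets as controls. Compare 20 and 60 minutes if you have enough.

- If the boosted curve shifts toward higher dilutions, saturation was the problem. Compare animals by the dilution giving half-maximal uptake.
- If the curves separate only at 20 minutes, the hour let the weaker sera catch up, so use the shorter time.
- If the boost now shows at 1:50, suspect plate variation, and include a reference pool on every plate.
- If the curves overlap throughout, the extra antibody may bind ELISA-coated ovalbumin better than the cell-surface form, or be mostly IgG1, which is less opsonic than IgG2a or IgG2c. Check target binding by flow, then subclasses.

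Next, run individual mice at four or five dilutions across the steep part, keeping each animal's bleeds together and analyzing them as pairs to reduce the effect of scatter. Just 2 µL of serum makes 200 µL at 1:100, enough to start a duplicate series in 50 µL wells and leave plenty for a repeat.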